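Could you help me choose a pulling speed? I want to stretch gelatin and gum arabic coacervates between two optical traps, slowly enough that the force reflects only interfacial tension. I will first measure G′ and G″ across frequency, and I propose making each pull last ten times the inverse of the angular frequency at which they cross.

That could be too quick. With two well-separated relaxations, the inverse crossover leans toward the faster once its viscosity exceeds about a quarter of the slower one's. Some reconstituted condensates behave this way, so check yours.

Fit both moduli to G′ + iG″ = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁). If this describes them clearly better than one term, take the longer time, τ₁, extending the sweep downward until it covers 1/τ₁. Start with pulls lasting ten times τ₁'s upper confidence limit, then slow them until the force stops depending on speed.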